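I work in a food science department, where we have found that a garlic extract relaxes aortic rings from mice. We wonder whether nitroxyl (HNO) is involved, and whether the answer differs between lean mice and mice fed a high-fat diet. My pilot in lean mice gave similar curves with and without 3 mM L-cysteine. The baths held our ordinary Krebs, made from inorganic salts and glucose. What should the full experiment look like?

Build it around EDTA in the buffer and a known HNO donor in both diet groups. Simply enlarging the pilot could give you a more precise false negative. In healthy rat mesenteric arteries bathed without a chelator, Angeli's salt can escape inhibition by 3 mM cysteine that went in only minutes before. With EDTA, cysteine works again. Record your pilot as unresolved, together with its buffer composition.

1. Use Krebs containing about 26 µM EDTA for equilibration, washes and dosing. This advice comes from one donor in a rat vessel, so your controls must establish whether it suffices for mouse aorta.
2. Precontract parallel rings and construct complete curves to the extract and Angeli's salt. Test each alone and after five minutes with 3 mM cysteine.
3. Do all of this for both diets. Cysteine can succeed in diseased arteries and fail in healthy ones sharing the same chelator-free solution, which can masquerade as a change of mediator.
4. Give other rings 100 µM hydroxocobalamin 15 minutes before dosing to look for nitric oxide. DEA/NO should become about four to eight times less potent. Resistance to hydroxocobalamin says nothing about whether cysteine is working, and ODQ cannot distinguish the two mediators.
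5. Fit potency and maximum, keeping the extract's concentration units consistent. Use ΔpEC50 = pEC50(control) − pEC50(scavenger) and fold shift = 10^ΔpEC50. Give confidence intervals for ΔpEC50 and the change in maximum. A curve that moves right or plateaus lower has been inhibited.
6. Interpret each diet separately. When cysteine affects neither agent, the assay has failed. When it affects just Angeli's salt, you have evidence against extracellular HNO. When it affects both, you have support for HNO.

Word that last conclusion cautiously. Garlic compounds can release hydrogen sulfide, and cysteine can also suppress relaxation to sulfide donors, even with EDTA present.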